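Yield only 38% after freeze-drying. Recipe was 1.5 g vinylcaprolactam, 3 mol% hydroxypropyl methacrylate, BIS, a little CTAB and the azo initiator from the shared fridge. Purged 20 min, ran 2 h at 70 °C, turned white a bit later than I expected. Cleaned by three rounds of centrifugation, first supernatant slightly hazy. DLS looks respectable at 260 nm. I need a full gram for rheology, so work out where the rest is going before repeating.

My best bet is that it's leaving in the supernatant, since haze suggests unpelleted particles. I'll check that by DLS and NMR, if I kept any.

- If particles show up, I'll spin harder and longer, or dialyse instead.
- Strong vinyl signals would mean low conversion, fitting the late whitening. That calls for fresh initiator, a 45 minute purge and 4 to 6 hours under nitrogen.
- Broad polymer signals after a hard spin would mean soluble chains, so I'd feed part of the BIS later.

At 38% I only get about 0.6 g, so I'll double the batch at the same concentrations, use fresh initiator, run longer and dialyse. Freeze-drying a dialysed aliquot will give the polymer yield, though it includes long free chains that could affect the rheology.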